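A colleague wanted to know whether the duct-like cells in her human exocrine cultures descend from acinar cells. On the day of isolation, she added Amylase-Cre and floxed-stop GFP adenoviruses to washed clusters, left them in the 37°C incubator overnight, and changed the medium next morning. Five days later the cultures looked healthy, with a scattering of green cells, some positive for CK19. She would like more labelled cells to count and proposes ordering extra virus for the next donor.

She should change the temperature before the dose. At 37°C, acinar cells quickly lose their identity, so the promoter driving Cre was fading while her vectors were arriving. Cold preserves the acinar state yet permits transduction, probably letting cells accumulate vector and make Cre promptly on rewarming.

Next time, she should wash fresh clusters twice in PBS and suspend them in cold, serum-free Advanced RPMI with antibiotics. She should add each virus at 100 infectious units per cell and leave them overnight at 4°C. The duration matters, because a few cold hours can be worse than a few warm ones. In the morning she should wash, add medium with 5% fetal bovine serum, and culture at 37°C for about five days before scoring. She can expect up to roughly three cells in ten to be green.

The evidence is limited, so she should split that donor's tissue between cold and warm exposure. A reporter-only well will reveal leakiness, and acinar specificity needs checking early, since rewarmed cells still lose amylase.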